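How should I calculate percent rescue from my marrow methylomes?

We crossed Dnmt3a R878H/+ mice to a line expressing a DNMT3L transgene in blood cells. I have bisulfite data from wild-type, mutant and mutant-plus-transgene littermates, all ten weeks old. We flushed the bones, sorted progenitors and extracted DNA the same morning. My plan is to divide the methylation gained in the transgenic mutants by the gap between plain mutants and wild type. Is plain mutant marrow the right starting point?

Data like these are snapshots of the methylation that progenitors carried inside each mouse. Reduced DNMT3A activity leaves certain regions hypomethylated, and your third group shows how much of that deficit remains when DNMT3L is present.

Fresh mutant marrow becomes a misleading baseline when the treated cells have spent a couple of weeks expanding in cytokines. Cells with residual DNMT3A, including R878H/+, partly remethylate under those conditions by themselves, probably because the enzyme stays highly expressed. Your DNA was extracted on the morning of harvest from age-matched animals, so there was no culture period in which that could happen. Your baseline is right, and you can proceed as planned.

1. Apply the same coverage and bisulfite conversion filters to every sample.
2. Identify hypomethylated regions by comparing plain mutants with wild type. Leave the transgenic mutants out of this selection.
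3. Average methylation over those same regions in each animal, giving one value per mouse.
4. Take the group means, calling them M for plain mutants, W for wild type and T for transgenic mutants.
5. Calculate percent rescue as 100 × (T − M)/(W − M). Zero means no correction, and 100 means the wild-type level.
6. Test T against M with mice as the replicates, accounting for litter and sex where your design allows. Give a confidence interval for the difference, and carry the uncertainty in all three means into the interval for the ratio.
7. Plot the individual animals and the per-region values, so readers can see whether correction is broad or confined to a subset.

Report the absolute difference in percentage points next to the rescue figure. If you need to size another cohort, use the smallest T − M you care about and the variation between your mice.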